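A water isolate that grows without cysteine and fails to clump antibody-coated beads is easily dismissed as something other than Legionella pneumophila. Yet some real isolates do both, for unknown reasons, and species-specific PCR identifies them. Tests built on typical specimens can leave a whole class uncounted.

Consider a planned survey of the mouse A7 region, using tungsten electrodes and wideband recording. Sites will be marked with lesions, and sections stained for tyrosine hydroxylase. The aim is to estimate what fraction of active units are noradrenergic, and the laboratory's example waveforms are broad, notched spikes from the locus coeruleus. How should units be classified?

Those examples, like the classic Legionella profile, describe one familiar form, and requiring a match would exclude any others. In rat A7, putative noradrenergic spikes often lack notches and overlap other spikes in duration. If mice are similar, requiring a notch would understate the fraction.

The better sign in rats is a trough delayed relative to the first phase. Filter at 0.3–3 kHz, then divide onset-to-trough time (D3) by onset-to-zero-crossing time (D2). Provisionally treat values above about 1.7 as candidates, and check that their sites lie among stained neurons. Because both species and electrode differ, move the cutoff to the gap in the new histogram, forcing no split if there is none. Unlike PCR, the ratio only screens, so test it on juxtacellularly labelled cells from both sides of the cutoff.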